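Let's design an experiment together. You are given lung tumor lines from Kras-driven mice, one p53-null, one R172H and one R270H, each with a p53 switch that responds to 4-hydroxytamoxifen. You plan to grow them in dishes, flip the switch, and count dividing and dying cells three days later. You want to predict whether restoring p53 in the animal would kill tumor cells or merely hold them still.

Dishes alone can give you half the answer. All three genotypes slow down on plastic and in Matrigel, but at 72 hours you detect apoptosis only in Matrigel. The tumors show both responses. So embed some cells, run them beside your dishes, and measure death in each.

Why the difference? Perhaps the gel lets cells die. Perhaps it just holds on to the ones you'd wash off a dish. That question is still open.

You should also know that results depend on which lab you ask, so test your own lines. On each of the three days, score cleaved caspase-3 against vehicle in gels, in washed dishes, and in dishes plus everything that floated off. If washed dishes match the gels' rise, use dishes. If they need the floating cells to match, always count those. If they still fall short, keep both formats.

Finally, your question is about animals, and Matrigel doesn't always predict tumors. Confirm your answer with TUNEL staining 24 hours after restoring p53 in the mice, and score high-grade lesions separately.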